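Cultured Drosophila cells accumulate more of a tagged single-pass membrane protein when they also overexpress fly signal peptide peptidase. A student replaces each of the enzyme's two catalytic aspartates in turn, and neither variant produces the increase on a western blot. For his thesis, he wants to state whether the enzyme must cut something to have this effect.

**Question 1. Do two agreeing mutants prove that cutting matters?**

They do not, because both aspartates might also bind and preserve the intact protein.

**Question 2. What should he add?**

He needs a normally expressed, correctly localized PAL-motif mutant that retains both aspartates yet cannot process a known substrate. He should compare binding across all variants by co-immunoprecipitation.

**Question 3. How should he read the outcome?**

Continued accumulation makes cutting unnecessary. If all inactive variants bind without causing accumulation, proteolysis is likelier. Losing both is ambiguous. Nobody knows how common such protection is, so he must test it.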